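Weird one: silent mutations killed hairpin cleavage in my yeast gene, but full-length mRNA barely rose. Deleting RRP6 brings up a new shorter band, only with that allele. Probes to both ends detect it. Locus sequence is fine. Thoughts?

You've probably created a cryptic intron. A shorter RNA with both ends suggests a missing internal piece, and its appearance in rrp6Δ suggests the nuclear exosome normally clears it. Your mutations may have supplied a splice site or branchpoint, or exposed one by opening the hairpin. Look first for a new acceptor, CAG or TAG after a pyrimidine-rich stretch, with a branchpoint and donor upstream. The donor can be a cryptic one in coding sequence. Transcripts saved from cleavage would then be lost to splicing, so full-length mRNA barely rises.

The quickest test is RT-PCR with primers near the two ends, using wild-type and mutant alleles with and without RRP6. Use DNase-treated RNA, include no-RT controls, and sequence the shorter product. Its size should agree with the northern.

- If the missing piece has splice site boundaries and a plausible branchpoint, it's almost certainly splicing. Silently mutate the donor or branchpoint, preferably outside the hairpin. The band should vanish and full-length RNA should rise. Make the same change in the wild-type gene, since losing native splicing or nuclear retention could alter RNA levels by itself. The acceptor is a poorer target because yeast can often use another nearby.
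- If there's no junction, consider early termination or polyadenylation, with your 3′ probe either overlapping the truncated RNA or detecting a second species of similar size. Reprobe with strand-specific oligos at the extreme ends and do 3′ RACE, tailing the RNA first to catch unadenylated ends. Then revert the changes that created the signal.
- If the junction falls between short direct repeats without splice signals, suspect template switching during RT, and repeat with a thermostable enzyme at 55 to 60 °C.

An oligo probe across the junction will confirm that the PCR product is your northern band. Check upf1Δ too, since any spliced RNA that reaches the cytoplasm with a premature stop may be removed there.

For the next allele, make two or three versions with as few changes as possible, screening each for new splice signals and predicted folding. If this is an Rnt1 hairpin, target the tetraloop and the adjacent base pairs. Alongside them, delete a few codons in frame at the hairpin tip and check that the protein still works. If splicing explains the shortfall, disabling the donor in both should bring your current allele level with the deletion. Estimate the effect of cleavage from an allele with no new junctions. Until then, don't read the weak rise as evidence that cleavage hardly matters.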